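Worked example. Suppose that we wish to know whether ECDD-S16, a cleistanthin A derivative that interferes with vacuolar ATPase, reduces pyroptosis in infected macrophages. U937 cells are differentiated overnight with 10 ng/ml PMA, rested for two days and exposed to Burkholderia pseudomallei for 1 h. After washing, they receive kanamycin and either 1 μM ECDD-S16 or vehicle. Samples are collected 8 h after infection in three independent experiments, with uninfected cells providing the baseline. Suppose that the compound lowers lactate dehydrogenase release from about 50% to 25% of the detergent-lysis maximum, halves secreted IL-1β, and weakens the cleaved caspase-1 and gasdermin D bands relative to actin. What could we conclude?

Consider what the macrophage has been through. It has had two days to settle after PMA, and then spends an hour taking up bacteria before it meets the compound. Initial uptake should therefore be comparable between groups. Over the following hours, bacteria escape into the cytosol and inflammasomes assemble, while the treated cell also loses some ability to acidify its vesicles. At 8 h, with half the LDH released in vehicle wells, you are sampling a death response that is well under way but has not exhausted the culture.

Could the compound itself be killing the cells? Prolonged V-ATPase inhibition can be toxic, and a dying cell might make less IL-1β and active caspase-1. However, a cell that ruptures releases LDH, so such toxicity would push that reading upwards. To mimic protection, the compound would have to divert a large share of cells into a death that leaves their membranes intact, or roughly halve their available LDH, within about seven hours. That is unlikely in rested, largely non-dividing macrophages, and simple cell loss would not explain weaker cleavage bands relative to actin. An uninfected, compound-only well would document tolerability, but toxicity is a poor explanation for this pattern.

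The cell might also be receiving a weaker stimulus. Altered acidification could affect bacterial escape or survival after uptake, leaving fewer bacteria to trigger the inflammasome. This is plausible, and intracellular counts would help assess it, but it would explain why pyroptosis fell without overturning the observation.

You could conclude that 1 μM ECDD-S16 reduces pyroptosis in these infected U937 macrophages at 8 h, with lysis roughly halved and concordant reductions in IL-1β release and caspase-1 and gasdermin D cleavage. Whether it acts through V-ATPase, and whether it prevents death or delays it, remain open.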